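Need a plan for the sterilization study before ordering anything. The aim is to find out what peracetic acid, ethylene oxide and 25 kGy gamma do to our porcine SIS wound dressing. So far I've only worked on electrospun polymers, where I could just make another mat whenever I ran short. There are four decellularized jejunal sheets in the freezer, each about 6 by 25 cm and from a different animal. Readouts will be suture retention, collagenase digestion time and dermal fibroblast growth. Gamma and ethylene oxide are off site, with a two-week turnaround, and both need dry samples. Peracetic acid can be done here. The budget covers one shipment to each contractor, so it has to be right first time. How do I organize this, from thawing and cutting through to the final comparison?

Put every treatment on every animal, and dry all groups alike so drying isn't mistaken for sterilization damage.

1. Confirm packaging, cool ethylene oxide cycle, aeration and gamma dose tolerance with the contractors. Rehearse assays on offcuts.
2. Thaw cold, mark the luminal face and any boundary between smooth and wrinkled regions, and freeze-dry flat. These regions lie side by side and can differ in thickness, mechanics and possibly fibroblast growth.
3. Per sheet, allow four groups, including unsterilized. Each needs three 1 by 3 cm suture strips, all cut lengthwise, and nine 8 mm discs (three each for collagenase, cells and sterility). Keep each assay to one region, randomize positions within it, and reserve the remainder.
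4. Ship both batches together, including spares. Meanwhile, use 0.1% peracetic acid in 4% ethanol for two hours, rinse and redry.
5. Test everything together after equal rehydration, reading fibroblasts on days 1, 3 and 7. Use antibiotics throughout, plating unsterilized controls separately.
6. Compare animal means, blocking by animal (n = 4).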